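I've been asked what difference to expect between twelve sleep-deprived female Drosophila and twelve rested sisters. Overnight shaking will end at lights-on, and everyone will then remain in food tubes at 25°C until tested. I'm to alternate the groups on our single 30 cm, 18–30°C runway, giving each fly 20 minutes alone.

The treatment ends for everyone at once, but the measurements come one after another. Any effect that wears off will be caught only in the first few subjects and diluted by the rest.

Sleep loss should raise preference by about 1–2°C, but two hours of recovery sleep erases that. My queue lasts over eight hours, and only about three deprived flies get through in the first two. So I expect little average difference, and could wrongly report that deprivation does nothing.

Fortunately, the long wait is unnecessary. An individual fly settles in roughly three minutes, and reading its position once at that point gives about what I'd get after 10–20, without a camera. With two minutes for each changeover, I can finish all 24 in two hours. That still leaves the last ones time to nap, so I'll also stagger the end of shaking to give each deprived fly the same brief interval before its three-minute trial.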